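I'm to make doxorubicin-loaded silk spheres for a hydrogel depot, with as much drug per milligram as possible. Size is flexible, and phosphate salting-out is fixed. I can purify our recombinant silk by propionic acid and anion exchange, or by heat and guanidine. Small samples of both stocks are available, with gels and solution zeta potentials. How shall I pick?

Everything on file describes the protein before it becomes a particle. Assembly hides some groups and displays others, and a chain's past treatment may affect the outcome, so a ranking made beforehand needn't hold.

My instinct would be to pair a cationic drug with the more negative solution, probably the heat stock. That could cost me capacity. The less negative acid stock can make spheres twice as negative, carrying around 1.7 times the doxorubicin, though that figure is provisional.

So I'll make both kinds, read their zeta potentials in 10 mM NaCl, and leave 1 mg of each overnight in 1 ml of 25 µg/ml drug. Loss from the supernatant will decide. If the acid stock wins, I'll use it untouched. Precipitating it and redissolving it in guanidine thiocyanate would give smaller, smoother spheres, which I don't need, with no assurance of keeping the extra loading.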